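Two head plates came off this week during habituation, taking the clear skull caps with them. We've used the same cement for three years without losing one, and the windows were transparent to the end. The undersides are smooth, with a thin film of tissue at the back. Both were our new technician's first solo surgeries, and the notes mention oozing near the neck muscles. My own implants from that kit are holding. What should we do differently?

The cement most likely went onto bone that wasn't fully clean and dry. The film is probably leftover periosteum or tissue that grew into a gap, and oozing from the neck would have prevented bonding at the back. Habituation then supplied the force to peel the caps off. Since your implants from the same kit are holding, I'd keep the cement and work on skull preparation.

- Remove all the periosteum, scraping right to the margins under the microscope. Pay particular attention behind lambda, where it is easy to miss.
- Stop the oozing before cementing. Use gentle pressure or gelatin sponge, rinse with saline and dry. Watch the bone for a full minute, and continue only if it stays matte.
- Disturb the neck muscles as little as possible, and seal the wound edges with tissue adhesive. Cement should end on bone, since muscle moves and weeps.
- Lightly score the bone under the plate, outside the imaging field. If your cement has an etchant, use it there as directed, then rinse and dry.
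- Apply the cement while it is still runny and allow the full setting time before loading it. A slower operator can overrun the working time, leaving a clear cap that barely grips.

The quickest check is to watch the technician prepare and cement a cadaver skull, then compare its resistance to pulling with one of yours. If theirs fails on clean, dry bone, look at mixing ratio and timing. A cadaver won't test bleeding control, so also supervise the next two or three surgeries, checking the skull together just before the cement goes on.

Inspect any other mice they implanted for rocking, moisture or a gap at the rear edge, and pause head fixation if you're unsure. If the two affected mice are still alive, they need prompt veterinary assessment before any decision about reimplanting.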